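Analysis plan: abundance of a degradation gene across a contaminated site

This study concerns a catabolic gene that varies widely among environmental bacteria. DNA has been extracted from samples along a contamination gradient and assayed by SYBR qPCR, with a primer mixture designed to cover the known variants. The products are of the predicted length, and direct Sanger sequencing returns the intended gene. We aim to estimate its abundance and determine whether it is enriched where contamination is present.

All counts will be treated as potentially inflated until we know what was amplified and what clean samples yield. Broad primers can amplify unrelated genes, and SYBR reports all double-stranded product. A single band and a matching Sanger read are possible even when most distinct sequences cannot be identified as the target.

1. We will assay uncontaminated samples from the same site under identical conditions. Values near this background will not be read as enrichment, even if they exceed the detection limit.
2. We will deep-sequence products from high, low and background samples. Every primer will carry a sequencing adapter and be mixed in its qPCR proportion.
3. Reads will be merged, quality-filtered and clustered at about 97% identity. We will search a general nucleotide database, since a target-only collection cannot identify unrelated genes.
4. Candidates must initially reach 70% identity and coverage against a known target gene. We will read their annotations and place them in a tree with verified references and a related outgroup.
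5. Clusters will be labelled target, off-target or unresolved. For each sample, we will calculate f = target reads / total quality-filtered reads, with and without unresolved reads counted as target. We use reads because clusters differ in abundance.
6. We will multiply apparent copies by each value of f, including in background samples, and repeat the comparison. This is a sensitivity check only, because purification and reamplification alter proportions.
7. If f is low or the difference from background disappears, we will redesign the primers around confirmed local sequences and retest.

Should sequencing prove impossible, we will report apparent copies and state that non-specific amplification may have raised them. They will not be called upper bounds, because extraction losses and missed variants lower counts. Genes indicate potential, so any claim of biodegradation will also draw on diagnostic metabolites. The absence of either will not be taken to exclude degradation.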